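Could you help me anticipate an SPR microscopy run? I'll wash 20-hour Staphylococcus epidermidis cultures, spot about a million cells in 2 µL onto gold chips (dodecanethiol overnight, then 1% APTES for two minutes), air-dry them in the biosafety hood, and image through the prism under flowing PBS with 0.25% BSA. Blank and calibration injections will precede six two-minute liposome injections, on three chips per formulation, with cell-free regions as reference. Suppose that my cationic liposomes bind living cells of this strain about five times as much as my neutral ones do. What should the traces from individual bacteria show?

If this run misled you despite good blanks and calibration, the first step I would revisit is the drying, because none of those controls distinguishes live cells from dead ones. However, staphylococci tolerate desiccation well, a 2 µL spot dries quickly, and the low-intensity red light normally used for SPR is gentle, especially under flow. A rinsed coating should not be very toxic either. To erase a fivefold preference, most cells would have to change their surface chemistry substantially, and even dead ones largely keep the anionic teichoic acids that attract cationic liposomes. That is unlikely, although a live/dead stain on a spare chip would support describing the cells as living.

Next I would consider the geometry. The sensing field extends only roughly 100 to 200 nm from the gold, whereas a coccus is nearly a micrometre across. You will mainly detect liposomes on its lower flanks and miss those on top. This makes signals smaller, but it should affect both formulations similarly if their sizes are comparable.

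Cationic liposomes could also stick to the BSA-covered chip, causing you to subtract too much background from cells that shield part of that surface. This would matter if the reference rise approached the rise over cells, but it would be obvious in the raw reference traces, so it is unlikely to fool you.

I would expect the traces from individual bacteria to rise during each two-minute injection and retain some signal on washing, building up over the six injections. After reference subtraction, the cationic response should average roughly five times the neutral one at matched doses below saturation. Individual cells will vary considerably with their contact with the chip, and some neutral traces may barely clear the noise. The ratio may narrow in later injections as the accessible surface fills, so the earlier ones will give your cleanest comparison.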